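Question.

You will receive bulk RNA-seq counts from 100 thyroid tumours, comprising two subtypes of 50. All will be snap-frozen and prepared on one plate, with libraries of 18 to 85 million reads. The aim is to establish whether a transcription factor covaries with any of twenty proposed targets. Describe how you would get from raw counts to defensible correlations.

Model answer. The samples differ in overall signal, which invites division by a common reference. That works only for quantities that respond in proportion to it; the others are left with a trend. In Fura-2 calcium imaging, for example, two signals can fade at different speeds, making their ratio drift in a resting cell.

Here the two signals are gene count and library size. A gene with log-log slope b against the scaling factor retains slope b−1. A target trending with the transcription factor could be wrongly accepted, and one trending against it wrongly rejected.

Many genes are non-proportional, even on one plate and with clean principal components. I would therefore scale provisionally, then calculate each gene's Spearman correlation with log library size from filtered raw counts. If about 95% lie within ±0.2 and my candidates' plots are flat, scaling stands.

Otherwise I would apply RUV-III to log raw counts. Within each subtype, averages of the three largest and three smallest libraries would form a replicate pair, with housekeeping genes as initial negative controls. I would remove the fewest factors that eliminate the dependence while preserving subtypes, and confirm important correlations on an independent platform.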